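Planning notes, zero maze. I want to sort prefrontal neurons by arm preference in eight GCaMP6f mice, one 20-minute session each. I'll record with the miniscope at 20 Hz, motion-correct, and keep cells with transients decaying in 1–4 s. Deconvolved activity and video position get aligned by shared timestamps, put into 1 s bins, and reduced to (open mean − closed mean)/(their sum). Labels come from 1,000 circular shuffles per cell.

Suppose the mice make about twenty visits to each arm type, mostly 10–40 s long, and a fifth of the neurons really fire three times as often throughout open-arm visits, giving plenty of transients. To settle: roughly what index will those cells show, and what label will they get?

Consider one of these neurons as the mouse walks the maze. In a closed arm it fires at its baseline rate. On entry to an open arm its rate triples and stays there for 10–40 s, then falls on return. Each burst admits calcium, and the fluorescence rises quickly and fades over a second or more. Deconvolution assigns most of that tail back to the burst that caused it. Since the elevated firing lasts throughout each visit, the cell is still in the state of interest whenever it is sampled there. With activity roughly proportional to firing, its index is (3 − 1)/(3 + 1), or 0.5, and using means removes any dependence on total time in each arm.

The 1 s bins could mix the two states at the boundaries. About forty crossings affect about forty of 1,200 bins, or roughly 3%. Even allowing a further second of leftover calcium signal at each crossing, the index falls only to roughly 0.45. Serious blurring would require visits lasting a second or two, far shorter than these. Binning also treats real and shifted traces alike and preserves the slow structure that matters to the shuffle.

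A second concern is that regular shuttling could let circular shifts realign the cell's active periods with later open visits, broadening the null distribution. That requires nearly periodic behaviour. With visits varying from 10 to 40 s, alignment is soon lost, so most shifts give indices well below the real one. Only the few shifts very close to zero reproduce it, and they are too rare to control a conventional threshold.

These cells should therefore show an index near 0.5, probably about 0.45–0.5 with some scatter between cells, and nearly all should be labelled open-arm preferring. The planned binning and shuffling can stand.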